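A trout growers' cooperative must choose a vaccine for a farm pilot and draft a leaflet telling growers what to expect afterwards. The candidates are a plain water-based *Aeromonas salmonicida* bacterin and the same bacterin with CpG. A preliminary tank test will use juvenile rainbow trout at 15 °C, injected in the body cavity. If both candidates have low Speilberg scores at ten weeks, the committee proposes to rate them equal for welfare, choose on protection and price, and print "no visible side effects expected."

**1. Would those scores justify the welfare rating and the leaflet?**

No. They would establish that adhesions were absent or slight at ten weeks. The scale has no place for fluid, and pigment enters only at grades 5–6.

About three weeks after injection, trout given the plain bacterin commonly have single pigment spots in the fat under the injection site. Most given the CpG version have abdomens distended by fluid. Both score low, and the distension clears by ten weeks. The committee could thus declare a tie between vaccines with quite different effects, and promise normal-looking fish to growers who will see swollen ones.

**2. How should the tank test be run to support these decisions?**

First, schedule examinations at three weeks as well as ten, because the early one is what catches the distension.

Second, keep uninjected and buffer-injected trout in the same conditions and sample them on both occasions. Occasional spots follow buffer alone by ten weeks.

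Third, have an examiner who does not know the groups record whether each fish is distended and whether it contains abdominal fluid.

Fourth, retain the Speilberg score and add separate grades for pigmentation and adhesions, from 0 (none) to 3 (extensive). These reveal pigment differences but cannot replace the fluid record.

Finally, compare each candidate with the controls, finding by finding and date by date. Additional pigment or fluid counts as a reaction even when Speilberg scores match.

**3. How should the findings feed into the choice?**

The committee should set out adhesions, pigment and fluid beside protection and price. It should award no growth advantage for a higher condition factor in distended fish, as the extra weight is probably fluid. It should then choose from that full comparison and describe in the leaflet which reactions growers can expect, and when.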